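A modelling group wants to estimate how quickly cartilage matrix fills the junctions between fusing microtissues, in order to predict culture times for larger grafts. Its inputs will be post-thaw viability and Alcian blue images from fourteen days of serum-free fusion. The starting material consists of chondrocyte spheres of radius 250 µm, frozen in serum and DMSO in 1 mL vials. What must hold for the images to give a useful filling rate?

The junctions must start with living cells. For uniform cell density, radius R and a dead outer layer of thickness t, viability is the ratio of core volume to total volume:

V = (1 − t/R)³.

Taking t = 10 µm gives V ≈ 0.88. Yet two touching spheres then enclose a dead band 2t = 20 µm wide. High viability is thus compatible with persistent glycosaminoglycan-poor junctions, which a model would misread as slow synthesis.

Direct dilution into serum-free medium can create this layer. It removes DMSO and protein simultaneously, presumably causing oncotic shock. It follows that the two changes should be separated. After thawing at 37 °C, wash each vial's contents in 10 mL of warm DMSO-free medium containing 90% serum. Lower the protein through warm 50% and 10% serum, for five minutes apiece, then wash and resuspend serum-free. Fuse at 2% oxygen.

The geometry is firm, but the biological evidence is preliminary. Before fitting, estimate t by confocal live/dead imaging with an ethanol-killed control, and compare day-fourteen junctions in matched stepped, directly diluted and never-frozen material.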